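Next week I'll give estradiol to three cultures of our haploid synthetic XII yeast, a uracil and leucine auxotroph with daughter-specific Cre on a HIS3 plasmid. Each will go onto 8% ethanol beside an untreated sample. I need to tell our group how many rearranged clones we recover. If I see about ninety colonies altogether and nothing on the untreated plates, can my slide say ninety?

A slide saying ninety would count unchanged survivors as rearranged. In this yeast on 8% ethanol, PCR detects changes in roughly one survivor in four, even with empty controls, and sequencing usually finds no rearrangement in the negatives examined.

Take about 20 colonies at random, confirm their ethanol growth against the parent, and run PCR across the engineered loxPsym sites. Sequence several randomly chosen negatives. Your estimated rearranged share is p + (1 − p)q, where p is the proportion changed by PCR and q is the proportion of sequenced negatives found rearranged.

For a richer harvest, integrate a Cre reporter at HO. It consists of convergent URA3 and LEU2, without start codons, between opposed wild-type loxP sites. A single upstream promoter and start codon drive URA3 until inversion turns on LEU2. Try 8 hours in 1 µM estradiol, then select for three days on 8% ethanol without leucine. Genotype the few colonies you get.

Put "ninety candidates" on the slide, followed by the genotyping counts and your estimate with its uncertainty.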